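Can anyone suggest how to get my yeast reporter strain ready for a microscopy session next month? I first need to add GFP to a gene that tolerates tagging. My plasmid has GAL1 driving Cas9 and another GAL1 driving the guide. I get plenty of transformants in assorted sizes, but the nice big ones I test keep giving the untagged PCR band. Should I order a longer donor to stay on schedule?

Try your small colonies before ordering anything. Two GAL1 promoters can recombine, which tends to produce big colonies that edit poorly. Cells with working plasmids grow slowly even when the tag is harmless. Pick eight to twelve small, well-spaced colonies after four to five days on selective galactose at 30°C, run PCR from outside the donor arms, and sequence clean positives. Compare with your big colonies, since few vectors have been checked. Don't apply this to single-GAL1 plasmids, whose colonies vary in size without any evident connection to editing.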